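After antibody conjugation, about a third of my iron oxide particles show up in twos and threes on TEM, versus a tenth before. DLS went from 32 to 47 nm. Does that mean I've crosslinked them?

Possibly some, but those numbers don't prove it. An IgG is roughly 10 to 15 nm across, so an antibody coat alone could take you from 32 to 47 nm. The rise in twos and threes is more suggestive, and my best bet is mostly coated singles with a minority of small clusters.

Those clusters could be real bridges, especially if you used EDC or glutaraldehyde, since each antibody has many amines. They could also be reversible clumps caused by salt or reduced surface charge, or particles that simply dried together on the grid.

The quickest check is to make glow discharged grids at your usual concentration and at a tenfold dilution, then count about 300 particles on each. Chance neighbours become rarer as coverage falls, whereas linked particles remain near a third. Also repeat the DLS on both samples in the same dilute buffer, then add 0.05% Tween 20 and bath sonicate briefly. A fall in size and polydispersity suggests loose clumping. If the clusters persist, run the conjugation without antibody, because clusters in that control implicate the activation or washing steps.

For bridging with EDC/NHS, activate for about 15 minutes in MES at pH 5.5 to 6, remove the excess reagent, and add the particles slowly to the antibody with mixing. Try half the particle concentration and two to three times the antibody per particle, so surfaces fill before they meet, then quench with Tris or ethanolamine. If the control clumps too, use less EDC and avoid hard pelleting or long spells on the magnet. For loose clumping, lower the salt and keep the Tween in the storage buffer.

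If the size holds steady for a week and the particles bind their target, this batch is probably fine for capture or routine staining. If you need singles for counting or receptor studies, separate them on a sucrose gradient or a large pore size exclusion column.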